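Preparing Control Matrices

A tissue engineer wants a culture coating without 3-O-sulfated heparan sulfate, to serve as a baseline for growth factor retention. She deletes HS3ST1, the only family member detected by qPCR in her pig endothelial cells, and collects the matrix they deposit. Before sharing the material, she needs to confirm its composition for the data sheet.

Most people would stain with antithrombin and accept a blank result. However, antithrombin sees only some 3-O-sulfated motifs, and products can be present without detectable transcripts. Most of the modification could remain, although evidence is limited and each material needs checking.

Purify heparan sulfate from parental and knockout matrices, add carbon-13-labeled standards for several 3-O-sulfated motifs, and digest with heparin lyases I and II. After 2-aminoacridone labeling, quantify by LC-MS/MS, including the tetrasaccharides, where many such sites survive. Compare each species and the total. Until then, label the coating only as lacking detectable antithrombin binding.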